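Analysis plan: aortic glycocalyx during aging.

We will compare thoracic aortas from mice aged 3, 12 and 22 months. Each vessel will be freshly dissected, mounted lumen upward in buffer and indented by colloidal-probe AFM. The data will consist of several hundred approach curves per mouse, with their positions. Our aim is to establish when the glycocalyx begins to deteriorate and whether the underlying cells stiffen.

Excised endothelium is a mosaic of covered and bare sites, and a brush fit returns a length for both. At bare sites, stiffening with depth masquerades as a short brush over a cell that can appear several times stiffer. Pooled means or medians could thus turn a loss of coverage into apparent thinning and stiffening. Classification will precede all age comparisons.

**Acquisition.** We will position grids randomly, using a 4.5 µm diameter sphere, 3 µm steps and loads up to 0.5 nN. A missing modulus plateau will not justify exclusion, as that could selectively remove bare sites.

**Provisional fits.** Shallow and deep moduli will come from F = (16/9)E√R δ^(3/2), applied near contact and near peak force, where R is sphere radius and δ is indentation. The deep contact position Z₀ will define separation h = Z₀ − Z + d + δ, with d the deflection and Z the piezo position, increasing toward the sample. All curves will be fitted to F = 50k_BT R N^(3/2) L exp(−2πh/L) for 0.2 < h/L < 0.9.

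**Classification.** We will model log deep modulus and log L as a mixture of two Gaussians, selecting the best of many random initializations. Each curve will join its more probable component, with the longer, softer one designated covered.

**Retained values.** Covered curves will contribute length L, grafting density N and deep modulus. Bare curves will contribute their shallow modulus, and their L and N will be dropped.

**Outcomes per mouse.** Covered fraction and covered-site length will be separate primary outcomes, since coverage may decline first. Secondary outcomes will be each class's modulus and effective coverage, defined as covered fraction multiplied by mean NL at covered sites. Lengths and moduli will be averaged logarithmically.

**Validation.** The approach has had little validation, and "bare" means only mechanically undetectable. We will require visibly distinct clusters, spatially coherent labels and shallow moduli near 0.1–0.5 kPa at covered sites. In spare segments, partial hyaluronidase treatment should transfer curves to the bare cluster while preserving cluster centers.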